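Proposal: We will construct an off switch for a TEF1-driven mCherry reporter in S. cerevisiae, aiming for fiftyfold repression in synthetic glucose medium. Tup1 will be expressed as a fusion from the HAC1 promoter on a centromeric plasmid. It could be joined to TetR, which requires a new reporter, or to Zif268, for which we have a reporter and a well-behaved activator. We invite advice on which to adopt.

Review: The options differ in how much DNA each protein must read before it binds. A site of L bases arises by chance about 2G/4^L times in a genome of G bases, so every base removed quadruples the unintended matches. A silencer delivered to those places may turn off something indispensable, even where an activator does no visible harm.

For Zif268's nine bases, the estimate is about 90 matches, before allowing for base composition or mismatches. For TetR's 19, it is far below one. The convenience of the existing reporter could therefore cost the authors the very cells that they mean to measure.

Direct Zif268–Tup1 fusions can fail to give pickable colonies after more than a week, at just the expression level proposed, and the activator's good health is no assurance. The evidence is limited and the off-target explanation is only probable, but TetR is the sound default. It supports normal colony growth with Tup1 and can repress over a hundredfold. The authors should fuse TetR, a linker bearing an SV40 nuclear localisation signal, and Tup1, in that order. They should place four tet operators in the TEF1 promoter, and calculate repression against that modified promoter without repressor.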